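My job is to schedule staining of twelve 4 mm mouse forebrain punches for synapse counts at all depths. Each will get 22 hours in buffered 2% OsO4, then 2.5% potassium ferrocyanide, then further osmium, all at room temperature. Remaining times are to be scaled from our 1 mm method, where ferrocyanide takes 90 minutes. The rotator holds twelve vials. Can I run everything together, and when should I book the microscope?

The obvious fear is that osmium will miss the centre, but 22 hours is about what this size needs.

I am less comfortable with one scaling rule governing different treatments. A penetration formula estimates when a reagent arrives in the middle. It says nothing about what the outside endures meanwhile, which matters if the reagent can undo previous work.

Squaring the fourfold increase turns 90 minutes into 24 hours. That is convenient for the calendar, but ferrocyanide can leach osmium from the outer tissue first, and very long baths can make it fall apart. I could undercount peripheral synapses in all twelve punches at once. Staying at 90 minutes risks undercounting central ones instead.

I cannot simply impose a 12-hour cap, either. Although damage beyond that is reported, other labs get even contrast in 2 mm blocks with 17–22 hours and subsequent osmium, and nobody has established why.

The booking must therefore wait on a ferrocyanide time chosen for these punches. If a validated protocol covers them, I will copy its whole timetable. Otherwise I will first put fully osmicated spares into buffered ferrocyanide for 1.5, 6, 12, 18 and 24 hours, all with the same later osmium. In a short electron microscopy session, I will check edges for pallor or crumbling and cores for weak membranes. Then all twelve can run together at the shortest duration that leaves synapses countable in both places.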